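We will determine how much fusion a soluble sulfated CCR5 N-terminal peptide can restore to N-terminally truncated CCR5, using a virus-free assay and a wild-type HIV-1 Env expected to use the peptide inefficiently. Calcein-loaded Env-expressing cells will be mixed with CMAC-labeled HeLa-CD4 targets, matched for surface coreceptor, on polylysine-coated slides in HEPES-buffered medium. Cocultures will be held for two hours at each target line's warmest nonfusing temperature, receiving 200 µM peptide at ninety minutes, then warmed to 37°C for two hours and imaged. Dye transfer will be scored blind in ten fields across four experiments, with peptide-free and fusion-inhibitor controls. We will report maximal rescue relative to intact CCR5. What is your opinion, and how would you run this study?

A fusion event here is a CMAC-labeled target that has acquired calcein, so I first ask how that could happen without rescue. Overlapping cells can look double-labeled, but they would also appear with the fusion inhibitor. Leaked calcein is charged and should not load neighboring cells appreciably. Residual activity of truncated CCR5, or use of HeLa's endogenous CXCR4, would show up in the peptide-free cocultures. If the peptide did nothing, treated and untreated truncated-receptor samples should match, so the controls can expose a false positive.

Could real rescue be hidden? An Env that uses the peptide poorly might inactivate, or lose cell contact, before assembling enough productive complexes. The hold should help by giving those complexes time to form, but can they form before the peptide arrives? Env can bind CD4, yet it presumably needs the sulfated peptide to engage truncated CCR5. The peptide may diffuse in quickly while that next step remains slow, especially for an inefficient Env. The truncated line would then get only thirty useful minutes of the hold, against two hours for intact CCR5. That risks a substantial underestimate of rescue, which neither negative control would expose.

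I would therefore add the 200 µM peptide as the cells are mixed and keep it present through the two-hour hold and the two hours at 37°C. Each line should keep its own warmest nonfusing temperature, since extra cooling would probably slow assembly, but I would establish the truncated line's threshold with peptide present. I would report the increase over peptide-free fusion, relative to intact CCR5, as rescue attainable at this dose after temperature arrest.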